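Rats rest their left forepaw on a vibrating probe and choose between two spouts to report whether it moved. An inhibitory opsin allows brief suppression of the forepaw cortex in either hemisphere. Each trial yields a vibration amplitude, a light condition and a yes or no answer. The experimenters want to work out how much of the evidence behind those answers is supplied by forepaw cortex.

Suppose a rat answers "yes" when b0 + b1 × amplitude, plus logistic noise, exceeds zero. Then P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))).

Let silencing the right, contralateral cortex remove sensitivity s. Let hemispheric imbalance also add a push c toward "no", or a push i toward "yes" when the left is silenced.

| Silencing | Intercept | Slope |
|---|---|---|
| None | b0 | b1 |
| Contralateral | b0 − c | b1 − s |
| Ipsilateral | b0 + i | b1 |
| Bilateral | b0 − c + i | b1 − s |

Threshold is minus intercept over slope. Even when s is zero, the unilateral thresholds therefore differ by (c + i)/b1, so an ipsilateral "control" inflates the apparent deficit.

When c equals i, bilateral silencing leaves only s. Hence, run all four conditions with matched suppression per site, across amplitudes including zero, and estimate s as the unsilenced slope minus the bilateral slope. Real unilateral fits can miss a small s, so they cannot substitute.

Cancellation is an assumption drawn from limited mouse whisker evidence, and labs disagree. First confirm that bilateral intercepts and false alarms match baseline.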